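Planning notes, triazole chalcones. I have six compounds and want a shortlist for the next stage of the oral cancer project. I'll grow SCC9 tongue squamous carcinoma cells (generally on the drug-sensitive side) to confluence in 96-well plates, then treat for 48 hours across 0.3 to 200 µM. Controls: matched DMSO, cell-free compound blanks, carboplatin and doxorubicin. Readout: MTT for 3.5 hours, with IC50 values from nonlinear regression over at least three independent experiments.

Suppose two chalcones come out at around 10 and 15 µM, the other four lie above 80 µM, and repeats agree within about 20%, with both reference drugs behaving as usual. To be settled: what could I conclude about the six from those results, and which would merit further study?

The obvious reading is that two compounds are moderately potent against SCC9 and four are weak. The gap is at least fivefold, far beyond the 20% variation between repeats, and the controls cover solvent effects and direct interference with MTT. The difference between 10 and 15 µM is too small to pick a winner.

Could a sensitive line be flattering them? It may give lower IC50 values than tougher lines would, but all six faced the same cells, and general sensitivity would shift them together. To spoil the shortlist, a peculiarity of SCC9 would have to reverse a fivefold or greater gap among related compounds, and nothing here suggests that. Compounds needing over 80 µM in an easy line are poor prospects elsewhere. The conclusion only needs to be stated for SCC9, since breadth and selectivity belong to the next stage.

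The ranking holds. Advance the 10 and 15 µM chalcones to further oral cancer lines and normal oral cells, and keep the other four as structure-activity comparisons.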